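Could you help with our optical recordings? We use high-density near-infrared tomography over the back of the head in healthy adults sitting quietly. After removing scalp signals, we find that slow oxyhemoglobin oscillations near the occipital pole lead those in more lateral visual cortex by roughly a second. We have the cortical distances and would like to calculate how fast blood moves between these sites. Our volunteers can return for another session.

Cortical hemodynamic responses differ in timing by seconds, much more than arterial arrival does. Your instrument also measures these responses, so the offset probably reflects local sluggishness, and distance divided by delay would be a misleading speed. Subtracting the shared signal leaves similar delays inside each network. The evidence comes from fMRI and is mixed, so test it optically. Show a wide-field reversing checkerboard, 6 seconds on and 24 off. Find each location's best-correlating shift against the activated mean, then correlate this map with your resting map. Resemblance means simultaneous input can produce your apparent wave.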